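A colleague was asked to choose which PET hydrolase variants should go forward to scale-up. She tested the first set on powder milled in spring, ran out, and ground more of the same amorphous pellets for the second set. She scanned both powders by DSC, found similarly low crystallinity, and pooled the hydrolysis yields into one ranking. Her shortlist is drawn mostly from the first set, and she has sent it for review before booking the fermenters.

Matching crystallinity is the customary way to declare two substrates equivalent, but it treats all noncrystalline PET as equally digestible. Grinding can convert the mobile amorphous fraction (MAF) into a more resistant rigid amorphous fraction (RAF) without adding crystals. If that happened to the second powder, good variants may have been ranked low because of their substrate. The shortlist should wait for the following work.

1. Retrieve unground pellets as the reference, and dry them and both powders at room temperature.

2. With heat capacity calibrated, scan three 5–10 mg samples of each from 0 to 300 °C at 10 °C/min. Analyze the first heating, which retains the milling history. Existing scans that meet these conditions will serve.

3. Measure the height of the glass-transition step. This is the decisive omission, because only MAF contributes to it. Project the lower and upper baselines to the midpoint, and divide their distance in W/g by 0.167 K/s to get ΔCp. If relaxation or cold crystallization intrudes on the baselines, use the reversing signal of a modulated run.

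4. Compute MAF = ΔCp/(0.405 J/(g·K)). From the melting and cold-crystallization enthalpies, compute Xc = (ΔHm − |ΔHcc|)/(140 J/g). Then RAF = 1 − Xc − MAF.

5. Compare each powder with the pellets, provisionally allowing three percentage points in Xc and five in MAF and RAF. Adjust these unvalidated limits to the replicate scatter. A shift from MAF to RAF beyond uncertainty disqualifies the powder.

6. Replace any failed powder by freezing pellets in liquid nitrogen and milling them cold, then retest the affected variants.

The yield penalty might approach half, enough to reorder a ranking, although the evidence is thin and particle size may contribute. DSC can also overlook damage limited to particle surfaces. She should test the limits by digesting pre-frozen and uncooled powders of one sieve cut with a single enzyme and seeing whether product release follows MAF.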